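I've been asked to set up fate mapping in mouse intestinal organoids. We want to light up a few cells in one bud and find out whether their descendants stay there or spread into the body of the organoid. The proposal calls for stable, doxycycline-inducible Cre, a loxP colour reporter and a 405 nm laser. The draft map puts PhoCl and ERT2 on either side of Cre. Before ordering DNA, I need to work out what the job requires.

My first concern is that map. In stable, inducible HEK293T cells, a fusion caged at both ends can go red and still leave the reporter unswitched, even with 4-hydroxytamoxifen. The mechanism isn't known. I can't assume that organoids behave identically, and flanked versions do work in some settings. But I have no working line to preserve, and there is a layout already shown to work with low background in intestinal organoids.

So I'll order Cre-PhoCl-ERT2-ERT2. Cre must be full length with its N-terminus free, and I'll specify a flexible seven-residue glycine-serine linker between the two ERT2s. A molecule then needs just one cleavage to lose both anchors.

What I pay for that is some dark recombination, which could masquerade as descendants far from my bud. Strongly expressing HEK293T cells manage only about a twofold light response at best, so I don't want bright cells. I'll sort low expressers first and put the reporter in second.

Next comes a doxycycline titration. The usual 2 and 10 nM starting points are for cell lines, so I'll find the organoid dose myself. I can't just go as low as possible, because the light-induced labelling falls too.

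For the pilot I'll induce for roughly 24 hours, refresh the medium, and give three 30-second exposures at 405 nm and 0.5 mW/mm², with four hours between them. I'm borrowing a workable schedule that nobody has proved optimal. I'll check for red right away, before it fades over the next few minutes, and adjust the illumination if the expressed PhoCl hasn't converted.

Five to six days after induction I'll count switched cells in untreated, light-only, doxycycline-only and doubly treated organoids. Constitutive Cre goes alongside, and if it fails I'll sort out the reporter or delivery. I'll begin tracing at the lowest dose that reliably labels targeted buds well above the doxycycline-only level.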